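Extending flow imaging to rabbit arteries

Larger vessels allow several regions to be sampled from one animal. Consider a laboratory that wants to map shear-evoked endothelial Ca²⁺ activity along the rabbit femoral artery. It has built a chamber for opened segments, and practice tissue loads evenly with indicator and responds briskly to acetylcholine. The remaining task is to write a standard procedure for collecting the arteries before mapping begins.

Most workers would use whichever pentobarbital the veterinarian stocks and accept every segment that responds to acetylcholine. That could yield a falsely blank map. Rat carotids lose nearly all flow-evoked signalling after Pentoject, though not after Euthatal, and the loss survives washing. They still respond to acetylcholine, apparently because it acts downstream of the affected step. Whether rabbit arteries behave similarly is unknown, and the rat evidence has only one source.

The collection method should therefore be qualified with flow itself. CO₂ is the default reference in rats, but a suitable non-barbiturate method for rabbits must be agreed with the veterinarian. Collect matching segments from a few animals by that method and from a few given the intended product. Expose them to equal shear without agonist, challenge them separately with acetylcholine, and tabulate the percentage of cells activated by each.

Reject a product that selectively depresses the flow response. Name an accepted product in the procedure by brand, manufacturer, batch and excipients, and qualify any substitute or reformulation afresh.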